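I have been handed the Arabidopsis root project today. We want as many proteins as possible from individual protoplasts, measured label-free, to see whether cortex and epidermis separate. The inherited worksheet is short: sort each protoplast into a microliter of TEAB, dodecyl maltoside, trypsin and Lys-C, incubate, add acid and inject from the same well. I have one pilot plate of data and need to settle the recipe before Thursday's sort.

Nothing here keeps cysteines reduced, so I am probably missing their peptides. I'll put fresh DTT in the master mix, starting at 1 mM. Alkylation would add handling and side reactions, and I can skip it because prompt acidification to about pH 2 suppresses reoxidation. The digests will then stay cold until injection. I must turn off fixed carbamidomethylation, or the search will hide what I recover. I might gain up to a tenth more proteins, but experience elsewhere is mixed, so I'll first compare size-matched protoplasts with and without DTT.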